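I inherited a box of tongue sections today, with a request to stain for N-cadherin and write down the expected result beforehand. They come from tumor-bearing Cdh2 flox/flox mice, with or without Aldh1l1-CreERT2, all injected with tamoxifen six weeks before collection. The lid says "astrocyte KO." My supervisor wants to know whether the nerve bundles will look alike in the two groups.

The label suggests they will, but Aldh1l1 is also found in tongue Schwann cells, and this line can reach them. Since Schwann cells make N-cadherin, my prediction is weaker nerve staining in Cre-positive mice, with axonal signal remaining.

Support comes from just one floxed protein, so I won't guess a percentage. I'll check Aldh1l1 against S100 here, select bundles by S100 so I don't overlook dim ones, and compare genotypes using each animal's mean glial intensity above background. If they match, I'll test brain induction and nerve recombination before calling them spared.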